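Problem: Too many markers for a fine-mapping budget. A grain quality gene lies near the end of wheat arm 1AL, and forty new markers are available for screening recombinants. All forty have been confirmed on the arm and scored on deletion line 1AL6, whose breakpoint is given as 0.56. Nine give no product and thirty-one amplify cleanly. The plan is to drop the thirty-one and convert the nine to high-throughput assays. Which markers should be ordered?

The whole shortlist rests on 1AL6, a line that retains some markers from the distal 0.61–1.00 bin. PCR detects those sequences wherever they survive, however short the chromosome looks. Your closest flanking marker could be among the thirty-one.

1. Before ordering, score all forty on 1AL3 (0.61) and 1AL1 (0.17), with several known distal markers as controls.
2. Check that the losses nest. Anything missing from 1AL3 should be missing from lines with shorter arms. If 1AL6 repeatedly contradicts this, disregard its breakpoint.
3. Shortlist every marker absent from both 1AL3 and 1AL1, even if it amplifies in 1AL6. Presence in 1AL3 alone means 0.17–0.61, and presence in both means a position inside 0.17.
4. Choose flanking markers from the shortlist by linkage.

If you cannot get these lines, accept the nine as distal without assuming that they cluster. Keep the others as candidates labeled "1AL, bin unresolved". The share wrongly excluded by 1AL6 is not established, so only 1AL3 or linkage data can tell you how many to recover.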